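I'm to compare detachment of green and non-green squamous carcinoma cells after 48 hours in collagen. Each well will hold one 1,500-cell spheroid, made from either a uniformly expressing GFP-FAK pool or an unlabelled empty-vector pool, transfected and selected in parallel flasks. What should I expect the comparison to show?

A baseline defined by a missing label makes me pause, since controls that share the phenotype conceal it. Mice lacking one Ift88 copy can already regenerate muscle poorly, making full knockouts look milder. In partly transfected FAK spheroids, non-green cells even supply most escapers, possibly under their neighbours' influence, reversing the apparent effect.

But that requires exposure to expressing cells, or having once carried the construct. My non-green cells never receive it, and never share a flask or well with cells that do.

I expect a fair comparison, perhaps with more green detachment, though mixed spheroids can't predict uniform ones. I'll go ahead and subtract the non-green detached fraction from the green one.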